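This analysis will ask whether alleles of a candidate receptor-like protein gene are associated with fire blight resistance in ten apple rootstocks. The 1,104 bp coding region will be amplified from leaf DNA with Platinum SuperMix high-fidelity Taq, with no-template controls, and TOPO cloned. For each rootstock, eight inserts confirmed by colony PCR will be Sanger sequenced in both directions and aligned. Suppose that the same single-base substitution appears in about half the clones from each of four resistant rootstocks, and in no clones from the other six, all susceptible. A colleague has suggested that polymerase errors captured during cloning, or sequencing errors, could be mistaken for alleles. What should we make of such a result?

The substitution should be read as a real allele, probably heterozygous in the four resistant rootstocks and associated with resistance in this panel. Polymerase errors do get preserved by cloning, but they are rare with a high-fidelity enzyme and fall at scattered positions. An early error could spread through one reaction, but would hardly recur at the same base in four separate amplifications while sparing all six susceptible rootstocks. Reading both strands excludes ordinary miscalls. Eight clones also give less than a 1% chance of missing an equally amplified allele in a diploid heterozygote. We will therefore report the variant as a candidate resistance marker, to be tested for co-segregation in progeny.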